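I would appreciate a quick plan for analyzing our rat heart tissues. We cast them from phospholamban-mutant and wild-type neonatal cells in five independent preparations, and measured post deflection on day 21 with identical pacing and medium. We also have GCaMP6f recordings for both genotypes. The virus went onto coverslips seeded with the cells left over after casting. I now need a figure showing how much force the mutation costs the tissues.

Use the ordinary genotype comparison. Prolonged GCaMP expression can mask weakness by buffering Ca²⁺ inside the tissues whose force is measured, but your virus went only onto the leftover cells. Your force data are therefore unaffected and need no extra groups.

For each preparation, divide mean mutant force by mean wild-type force. Average the five log ratios, calculate a t interval, and convert back. Report one minus that ratio, with its interval, as the mutation's cost, and plot the absolute forces paired by preparation.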